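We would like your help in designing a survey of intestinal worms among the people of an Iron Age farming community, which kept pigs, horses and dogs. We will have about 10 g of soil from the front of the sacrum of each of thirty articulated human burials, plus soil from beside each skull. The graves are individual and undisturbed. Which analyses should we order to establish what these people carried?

Whenever gut contents are used to describe a population, we ask what ties each sample to it. An identifying signal can take in outsiders, whose traits then enter the record. In mouse skin, for instance, a genetic label meant for upper-layer cells also marks deeper ones when efficiently induced. Likewise, a loose coprolite with human-type lipids may be a dog's, and carry a dog's parasites.

That mistake requires the producer to be inferred from the signal. Your samples come from inside human skeletons, where the bowel decayed, so their position already identifies the host and sequencing for that purpose is unnecessary.

Order routine egg microscopy. We will disaggregate and microsieve the pelvic and skull samples alike, and report eggs per gram. Attribute eggs concentrated in the pelvis to that person's gut contents.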